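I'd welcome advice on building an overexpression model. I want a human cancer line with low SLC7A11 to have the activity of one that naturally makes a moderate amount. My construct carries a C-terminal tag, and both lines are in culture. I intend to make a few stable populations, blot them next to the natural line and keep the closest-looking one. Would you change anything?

Yes, I would let cystine uptake make the final choice. Blots are a fair guide to uptake among unmodified lines, but a low expresser carrying tagged SLC7A11 can require more protein than a naturally moderate line to do the same work. Your plan could keep an underactive population and throw away the right one.

Start by measuring how many times more cystine the natural line takes up than your parental cells. That is your target, typically about two to five times. Use 12-well plates with medium containing 5 µM cystine and 0.04 µCi of [14C]cystine. Avoid stressing the cells, and verify specificity with erastin.

Next, make a range of populations, including one whose band outdoes the natural line's, and assay them beside that line. Divide each sample's uptake per microgram of lysate protein by its loading-normalised signal from one unsaturated blot. Consistently lower values in the engineered cells tell you that equal bands would fall short.

Keep the population that hits the uptake target, even if it looks overexpressed.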